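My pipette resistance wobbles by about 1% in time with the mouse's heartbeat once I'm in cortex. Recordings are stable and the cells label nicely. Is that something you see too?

I don't have bench experience of my own, but a wobble of that size is normal in vivo. Each heartbeat moves the brain slightly against the tip, which changes the resistance. It often grows as you approach a membrane, so people use it as a sign of contact. With stable recordings and well-labelled cells, there is nothing to fix.

A sustained rise of about 8 to 10% is enough to mark a contact, so 1% won't confuse your readings. If you use an automatic threshold, averaging over about half a second will smooth it out.

It would only need attention if the swings became large enough to mask contacts, spike height began varying markedly with each beat, or you started losing cells. Large pulsations at one spot usually mean a nearby vessel, so withdraw and move over a little. If they occur everywhere, a smaller craniotomy covered with 1.5 to 2% agarose usually settles them. Otherwise, carry on as you are.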